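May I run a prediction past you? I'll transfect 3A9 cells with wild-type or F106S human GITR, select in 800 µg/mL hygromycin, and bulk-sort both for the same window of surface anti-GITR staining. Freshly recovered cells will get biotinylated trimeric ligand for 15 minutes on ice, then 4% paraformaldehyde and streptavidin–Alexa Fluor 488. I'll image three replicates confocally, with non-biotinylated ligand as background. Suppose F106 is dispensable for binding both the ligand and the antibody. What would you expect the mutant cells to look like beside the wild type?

The signal depends on surface receptor number and the fraction occupied by ligand. A separately selected mutant line could express less receptor and look dim despite binding normally. Here, however, both populations are sorted through the same surface-staining window, using an antibody unaffected by F106S, and are used fresh. An obvious loss of staining would require roughly a twofold or greater deficit, whereas differences within a reasonably narrow shared gate should be tens of percent at most.

Ligand supply and timing can be estimated with illustrative values. A sample of 100,000 cells carrying 100,000 receptors each holds about 17 fmol of receptor, against 1,000 fmol of ligand in 100 µL at 10 nM, so depletion is unlikely. At a rough association rate of 100,000 per molar per second, binding would have a time constant of about 17 minutes and might be incomplete at fixation. With equal binding properties, though, both lines reach the same occupancy. Ice suppresses internalisation over that interval, while multivalent attachment and subsequent fixation limit ligand loss. These factors set overall brightness without favouring either line.

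The mutant cells should therefore look essentially like the wild type, with a green rim of Alexa Fluor 488 at the plasma membrane, possibly somewhat patchy, and similar intensity and cell-to-cell variation at identical imaging settings. The background-subtracted mutant-to-wild-type ratio should be near 1 across the three replicates, with both lines clearly brighter than their non-biotinylated ligand controls.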